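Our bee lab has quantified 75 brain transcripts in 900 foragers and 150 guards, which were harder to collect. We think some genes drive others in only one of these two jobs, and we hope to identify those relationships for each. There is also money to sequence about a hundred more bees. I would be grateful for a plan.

Keep the foragers at full size when seeking forager-only edges, and cut them to the guard count only when seeking guard-only edges.

Begin by bootstrapping each group, sampling its own number of bees with replacement and learning a causal graph on every draw. An edge's forager-only score is its share of forager graphs minus its share of guard graphs. This improves on comparing single graphs, where subtle shared effects often surface only in the bigger group. Some will still slip through, but shrinking the foragers to exclude them usually erases too many real differences.

Next, fit many random sets of 150 foragers, each chosen without replacement. The guard-only score is the share of guard graphs minus the share of these reduced forager graphs. Detection in guards is untouched while the deduction tends to shrink, so expect equal or better AUROC.

Spend the extra money on guards, then match to their new count. Support for this recipe comes mostly from sparse linear Gaussian networks, so test it on simulations resembling your bee data.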